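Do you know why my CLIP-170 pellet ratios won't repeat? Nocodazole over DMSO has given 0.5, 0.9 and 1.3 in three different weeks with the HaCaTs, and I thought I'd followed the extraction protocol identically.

My best bet is that CLIP-170 is washing off during extraction. It binds growing plus ends transiently, so even your DMSO pellets may hold little more than background, making the ratio noisy. Variable cooling or confluence could add to that, since dense HaCaTs extract poorly and can have more nocodazole-resistant microtubules.

Reprobe all three experiments for tubulin. If its ratios wander too, standardise density, use fresh nocodazole and extract one dish at a time at 37°C with a timer. If tubulin repeats, suspect CLIP-170 loss, and quantify pellet over pellet plus supernatant from equal cell equivalents.

If only a few percent pellets in DMSO, switch to measuring comets in unextracted cells fixed in methanol at -20°C, with EB1 as a co-stain.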